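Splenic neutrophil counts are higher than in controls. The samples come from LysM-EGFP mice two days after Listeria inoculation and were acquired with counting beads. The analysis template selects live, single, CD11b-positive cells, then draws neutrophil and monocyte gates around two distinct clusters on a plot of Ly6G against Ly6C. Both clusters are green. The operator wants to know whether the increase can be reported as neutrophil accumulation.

Start with the routine checks of compensation, gate placement and bead arithmetic, and accept the increase if they pass. That is the right approach for these samples.

Counts from this strain become unreliable when EGFP brightness is used to tell neutrophils from monocytes during established splenic Listeria infection. The two green distributions largely overlap by then, so a threshold from healthy mice mixes the populations. This template assigns identity with Ly6G and Ly6C, however, and those markers still give distinct clusters. EGFP appears nowhere in the gating, so a shift in reporter expression does not change either assignment.

Count the Ly6G-positive, Ly6C-intermediate events as neutrophils. Divide by the number of bead events, multiply by the number of beads added to the tube, and divide by the fraction of the spleen that the tube contained. Do the same for Ly6G-negative, Ly6C-high monocytes if they are needed. Compare the totals with controls, treating each mouse as one replicate, and report the higher count as neutrophil accumulation in the spleen.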